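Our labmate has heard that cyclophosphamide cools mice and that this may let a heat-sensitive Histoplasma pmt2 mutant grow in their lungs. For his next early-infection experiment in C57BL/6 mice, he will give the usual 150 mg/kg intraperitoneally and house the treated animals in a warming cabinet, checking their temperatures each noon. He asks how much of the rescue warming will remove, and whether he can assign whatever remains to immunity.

Warming is the right thing to try first, but no particular reduction can be promised. Without it, he should expect full rescue. Cooling is the best bet for the cause, since the drug lowers temperature by about 1°C and the mutant goes from normal growth at 37°C to almost none on agar at 38°C. However, the drug also suppresses several defenses at once, so some or all of the rescue could remain.

The weak point is the noon check. Controls run near 36.5°C by day and approach 38°C at night, so a midday match could leave treated mice too cool when it matters most. He should record core temperatures around the clock and adjust warming to follow the controls.

He needs vehicle, drug and warmed drug groups, each with parent and mutant infections. In each, the deficit is mean log10 parent burden minus mean log10 mutant burden. A deficit that returns with warming supports cooling. He should proceed with nighttime matching added, and report any remaining rescue as supporting immunosuppression or another drug effect.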